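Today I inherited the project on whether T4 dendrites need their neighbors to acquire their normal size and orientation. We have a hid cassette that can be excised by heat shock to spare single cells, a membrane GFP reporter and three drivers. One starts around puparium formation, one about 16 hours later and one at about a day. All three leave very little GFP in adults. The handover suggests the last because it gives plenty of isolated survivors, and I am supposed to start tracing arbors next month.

I must first measure how much neighboring membrane each driver leaves between about 36 and 72 hours after puparium formation, when these dendrites grow. Similar adult brains cannot settle that. Hid accumulation, death and clearance can take days, so with the later drivers I should allow for roughly half the signal remaining two days after onset. An apparently isolated survivor may have grown surrounded by contact cues.

I will keep all three drivers, especially the earliest, which gives a day and a half of lead time. For each, I will coexpress GFP with hid and collect brains at 36, 54 and 72 hours and in adults, alongside controls without hid.

Within the same region and depth, I will calculate R = mean GFP / mean neuropil counterstain for every brain. Loss will be 1 − mean R(ablated) / mean R(control). The controls must match in stage, since scaling to adults would mix removal with developmental changes in expression.

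I will choose the driver that leaves least during growth, provided that neuropil layers and input targeting remain normal. Starting too early has a cost, since killing both T4 and T5 from late larval life prevents the lobula plate from forming. To spare cells, I will heat-shock after they emerge but before the driver activates. The earliest line may give fewer isolated survivors, so I will set extra crosses.

Then I will compare arbors across drivers. Greater overgrowth with earlier removal would suggest that lingering neighbors masked the effect. If orientation stays normal, I can claim independence only for the hours when neighbors were largely gone.

My expectation of half rests on few brains, and these drivers may differ in strength as well as onset, so my measurements take priority. GFP also includes debris. To distinguish slow death from slow clearance, I would add soma counts or caspase staining.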